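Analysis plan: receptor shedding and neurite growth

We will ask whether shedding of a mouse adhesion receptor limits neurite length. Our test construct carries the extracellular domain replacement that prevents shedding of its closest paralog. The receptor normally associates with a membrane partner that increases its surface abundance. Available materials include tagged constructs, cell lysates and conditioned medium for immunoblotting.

Construct validation will precede neurite scoring, because a paralog's design can leave cleavage intact and disrupt partner binding, as happens with fly Robo3 in culture. Whether that applies here is unknown. We will map this receptor's cut by mass spectrometry and make small local edits. At matched expression, every construct, including the replacement, must lower fragment / (fragment + full-length), release less ectodomain, co-immunoprecipitate the partner and retain the partner-driven rise in surface-to-total receptor. Growth changes from constructs failing any check will not be attributed to shedding alone.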